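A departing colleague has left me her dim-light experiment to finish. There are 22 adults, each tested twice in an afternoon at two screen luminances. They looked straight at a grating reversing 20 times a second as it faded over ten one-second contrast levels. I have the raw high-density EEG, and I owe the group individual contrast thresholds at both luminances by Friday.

Above all, I need to reference to the mean of Oz, O1, O2, POz and Iz. Using electrodes so close to the response feels wasteful, but they share background that a whole-head average would barely touch. Subtracting them gives roughly a Laplacian, so z can climb while amplitude drops.

Two checks come beforehand. One bad channel would contaminate such a small reference, so I'll repair those. I also want average-referenced maps showing a compact Oz peak at both luminances, since a diffuse response would largely cancel itself.

The rest is routine. I average trials per level, take the spectrum, and express the 20 Hz amplitude as standard deviations above the mean of twelve noise bins, six per side, skipping 19 and 21 Hz. For each person and luminance, I keep whichever single electrode has the top mean z over the first five levels. As contrast falls, the last nonsignificant level with at least three of its four forerunners above 2.33 is my threshold.

I can't assume the benefit carries over to dim screens, so I'll also run the whole-head version and compare repeat agreement.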